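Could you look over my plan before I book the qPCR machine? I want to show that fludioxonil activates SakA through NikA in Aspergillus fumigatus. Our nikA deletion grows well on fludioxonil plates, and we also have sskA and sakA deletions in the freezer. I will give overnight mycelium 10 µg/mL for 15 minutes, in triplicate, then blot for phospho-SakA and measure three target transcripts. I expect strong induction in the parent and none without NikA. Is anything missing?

You need lower doses. The wild-type IC90, which cuts growth by 90%, is roughly 0.1 µg/mL on plates, so your dose is about a hundred times that. At such an excess, fludioxonil can partly bypass NikA. I would expect weaker but real induction in your mutant despite its resistance, and that result alone would make NikA look less important than it is.

1. Estimate the IC90 for your own parent strain and express every dose as concentration divided by IC90. Treat the plate value as a rough guide for your flasks.
2. Give both strains vehicle and about 1, 10 and 100 times the IC90, probably 0.1, 1 and 10 µg/mL. Expect the parent to respond at all three and the mutant only at the highest.
3. Base your conclusion on the lowest doses that clearly activate the parent. This matters most. State the concentration range over which NikA is required.
4. Include the sskA and sakA deletions at the top dose. If both lose transcript induction, the extra input probably enters at or above SskA. Its mechanism is unknown.
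5. Keep both the blot and the qPCR. Compare each strain with its own vehicle sample and with untreated parent. Without NikA, resting phosphorylation can be high while resting transcripts are normal, so a strong band need not mean induction.
6. Assay growth separately. Downstream deletions can lose induction and remain sensitive to the drug.
7. Give the nikA deletion an osmotic shock. A response shows that its flat drug samples come from a pathway that still works.

The hundredfold figure rests on limited evidence, and signaling may remain NikA-dependent at that dose under other conditions. Let your own series set the boundary, and repeat it whenever you change culture age, medium or treatment time.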